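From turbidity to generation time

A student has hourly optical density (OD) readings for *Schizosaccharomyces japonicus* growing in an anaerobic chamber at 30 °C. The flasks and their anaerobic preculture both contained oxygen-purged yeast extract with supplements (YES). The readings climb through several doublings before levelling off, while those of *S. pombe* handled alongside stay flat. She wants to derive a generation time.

Growing cells add biomass in proportion to what is present. With OD proportional to biomass, d(OD)/dt = μ × OD, so ln(OD) = ln(starting OD) + μt.

This requires sustained growth. That is uncertain in anaerobic Edinburgh Minimal Medium, where laboratories' results differ inexplicably and a local pilot after anaerobic preculture is needed. She used YES, which supports anaerobic growth without added sterols, and her preculture has already diluted lipids made in air.

She can therefore fit the straight portion as usual. Doubling requires μt = ln(2), giving a generation time of ln(2)/μ.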